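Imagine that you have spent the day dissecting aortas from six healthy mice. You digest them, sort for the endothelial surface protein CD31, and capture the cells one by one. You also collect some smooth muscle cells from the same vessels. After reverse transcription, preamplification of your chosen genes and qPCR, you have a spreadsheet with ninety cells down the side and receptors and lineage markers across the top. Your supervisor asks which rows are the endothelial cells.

Most of you would pick the rows with Cdh5 and without Myh11. You could end up with an empty spreadsheet. Fresh aortic endothelial cells can all have a trace of Myh11, and preamplification is very good at finding traces. Remember that ten cycles is about a thousandfold difference. Call both readings positive and you have thrown that information away.

So ask how much there is. Begin with trustworthy measurements, meaning primers that span introns, so genomic DNA cannot fool you, and cells that you saw were single and that express Gapdh and Hprt. Subtract each Ct from the detection limit, usually 24, and raise two to that power. If nothing was detected, write zero.

Now for the step I most want you to remember. Put your candidates' Myh11 next to that of real smooth muscle. Are a few just as strong? Those are likely contaminants or doublets. Are nearly all of them weak? Then you need a threshold, and there is no universal one to look up. Take the two median Cts and go halfway. If that falls in open space, keep the Cdh5-positive cells whose Myh11 comes up later or never. Where the groups overlap, call the cells ambiguous.

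Then get a second opinion from each lineage. You want Gpr116 and Eltd1 generally on, and the muscle genes Lgr6 and Mrgprf low or off. If all four are strong, think doublet. For Ptprc, which has no widespread background, detection is still enough to exclude.

Finish by counting what each filter removed, sliding your threshold a cycle or two, and doubting any receptor that travels with Myh11. In atherosclerotic mice, recheck the thresholds, because markers of both lineages fall.

I should add that the aortic evidence is slim, and we do not know whether the cells make this RNA or pick it up. In lung, brain or skeletal muscle endothelium, strict exclusion can serve perfectly well. Relax it only when your plot gives you a reason.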